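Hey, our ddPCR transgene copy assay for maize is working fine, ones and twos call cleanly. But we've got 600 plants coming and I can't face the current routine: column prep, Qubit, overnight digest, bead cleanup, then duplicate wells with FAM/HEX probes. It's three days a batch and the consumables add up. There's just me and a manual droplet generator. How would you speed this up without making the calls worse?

I'd drop the overnight digest, bead cleanup and duplicate wells first. That should get a batch down to about a day while keeping the probes and cycling you already trust.

Put 2 to 5 units of restriction enzyme directly into each 20 µL reaction and incubate for 15 minutes at 37 °C before making droplets. Your current enzyme may work in the supermix. Otherwise, try HindIII-HF or another that spares both amplicons, separates tandem copies and tolerates plant methylation. Keep some digestion, because linked copies share a droplet and get undercounted. HindIII-HF can cut poorly at room temperature in EvaGreen supermix. Your probe mix may differ, so check your chosen conditions once on a gel: about 140 ng of DNA digested in the mix, beside uncut DNA and your usual digest.

One duplex well is plenty to distinguish one copy from two. Aim for about 50 to 100 ng, roughly 20,000 to 40,000 haploid maize genomes. The reference corrects for input, so standardize your leaf punches and Qubit only a handful per batch. Single wells take you from 150 cartridges to 75 before controls and repeats.

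Next, replace individual columns with a 96-well magnetic bead or SDS and precipitation prep. Crude alkaline lysates are cheaper still, but more prone to rain and low counts. If the cheaper preps disappoint, filter plates keep your present chemistry with less handling.

Before committing, run about 24 previously called plants, including any with higher copy numbers. Test existing undigested DNA with the shortened protocol alongside fresh plate preps, so you can tell which change caused any trouble. Low copy estimates point to incomplete digestion, while rain only in the new preps suggests inhibitors, so try diluting those fivefold.

Include known one-copy and two-copy plants and a blank on each plate. Repeat wells with under 10,000 droplets, poor separation or a result more than about 0.25 from an integer, and confirm the plants you keep from a fresh punch.

If these are progeny of characterized events and you only need zygosity, duplex qPCR with ddPCR for ambiguous plants would spare you most of the cartridges.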